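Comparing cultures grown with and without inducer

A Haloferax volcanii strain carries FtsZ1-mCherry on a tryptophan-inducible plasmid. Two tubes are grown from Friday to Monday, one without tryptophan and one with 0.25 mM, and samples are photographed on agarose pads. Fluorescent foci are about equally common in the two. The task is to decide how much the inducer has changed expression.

Measure the background-subtracted brightness, size and number of foci at identical, unsaturated settings. Frequency alone misleads because stationary-phase leak also produces spots. Expect several small ones per uninduced cell, about ten times dimmer than the single focus typical of continuous induction.

Next, dilute each culture into fresh medium of the same kind and image at 0, 6, 12 and 18 hours. Uninduced spots should clear by about 12 hours. Bright foci that remain are probably aggregates and call for weaker or shorter induction. These figures are provisional, so rely on your own measurements.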